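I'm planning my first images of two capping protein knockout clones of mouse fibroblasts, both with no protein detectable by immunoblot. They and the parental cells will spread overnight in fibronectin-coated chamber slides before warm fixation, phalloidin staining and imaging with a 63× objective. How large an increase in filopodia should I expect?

Leftover protein would be most people's worry, but your blots make that unlikely to matter.

Your prediction depends more on having only one growth condition. What a cell displays after losing a regulator depends on what its surroundings permit, and a restrictive setting can conceal a considerable change.

Your slides encourage very firm anchorage, which probably leaves the membrane too tense for actin to drive out fine projections. Expect little or no increase, along with heavy stress fibers and about twice the usual number of focal adhesions. It would be easy to misread that as evidence that capping protein has no bearing on filopodia.

Fibronectin masks the phenotype in these cells, so add chambers of bare glass and of poly-L-lysine, for which 0.01% for 30 minutes with water rinses is a reasonable start. There, expect poor attachment and numerous filopodia, though nobody can promise you a fold change. Include parental cells on each surface, use the same serum, and pipette gently. Watch a few cells live to rule out retraction fibers, then compare the knockout's excess across all three surfaces.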